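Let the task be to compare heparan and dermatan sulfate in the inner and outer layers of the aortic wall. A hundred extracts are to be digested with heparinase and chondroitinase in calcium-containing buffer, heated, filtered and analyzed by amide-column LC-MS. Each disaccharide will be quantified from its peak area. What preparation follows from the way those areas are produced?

A trustworthy area requires separation followed by ionization. Heating and filtering remove enzymes but leave calcium, and such digests erode amide separation relatively quickly unless EDTA is present, a premise drawn from laboratory experience without matched controls. Ionization can be suppressed by PEG, and polyethersulfone and polypropylene plates release PEG-like polymers into water/acetonitrile, whereas cellulose runs clean. The first requirement thus fixes the additive, and the second fixes the membrane. Bring each finished aortic digest to 2.5 mM EDTA, heat it, centrifuge it, and filter it through a 30 kDa cellulose plate.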